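When you classify ERBB4 variants by blotting for receptor phosphorylation, overnight serum starvation followed by a 10-minute neuregulin pulse can make activating variants look like wild type. Calling them "not activating" would discard real gains of function. In engineered MCF10A cells, S303F, E452K and L798R match wild type in this acute assay, yet exceed it after eight days without EGF, with or without neuregulin. With neuregulin, all three also drive more growth than wild type in MCF10A and Ba/F3 cells.

Which feature of the acute assay hides the difference is unknown, since the protocols differ in duration, serum and ligand exposure. One possibility is that prolonged deprivation favours cells with active ERBB4.

The acute assay is still right for asking whether the receptor responds to a brief ligand pulse, and a reproducible increase over wild type at comparable expression is a sufficient positive. In PC-9 lung cancer cells, it detects S303F and E715K, although it misses L798R and K935I.

In MCF10A cells, expect false negatives and blot after prolonged deprivation. Culture variants and wild type for eight days in EGF-free medium containing 10% serum, with and without 50 ng/mL neuregulin-1β. Include S303F as a positive control. Use early, matched passages, because these cells lose wild-type but not S303F expression over ten or more weeks in EGF medium.

Probe for phospho-ERBB4, total ERBB4 and a loading control. The eight-day increase is relative to actin and could partly reflect more receptor, so also compare phospho/total ratios with wild type in each condition. A higher ratio supports greater activation per receptor, while a rise that only tracks total ERBB4 points to abundance. No difference means "not detected in this model", and is uninformative if S303F also fails.

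Measure growth alongside the blot. One way is to seed 2,000 cells per well in 96-well plates, use the same media, divide day 8 viability by day 0 viability, and normalise to wild type.

Longer deprivation also helps in COS7 cells, where a slight S303F excess becomes robust by four days without serum. In Ba/F3 cells carrying S303F, growth without IL3 raises both phosphorylated and total ERBB4. For other cell types, other isoforms or endogenous ERBB4, the benefit is not established, so start with the acute assay and follow up its negatives. Whenever a variant matches wild type after a brief pulse, report it as "undetermined" and blot again after prolonged deprivation.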